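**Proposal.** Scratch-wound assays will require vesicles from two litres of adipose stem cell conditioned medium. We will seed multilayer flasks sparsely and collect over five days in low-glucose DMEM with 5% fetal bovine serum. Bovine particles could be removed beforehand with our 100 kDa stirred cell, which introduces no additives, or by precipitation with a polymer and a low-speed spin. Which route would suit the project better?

**Review.** Adding nothing to a mixture does not mean leaving it intact. A filter tight enough to exclude tiny particles can also exclude large dissolved molecules, and that matters whenever the liquid must go on to sustain something living.

Your harvest depends on a thin seeding multiplying for five days, using the very proteins that the stirred cell would retain. Expect it to cost more than four fifths of total protein and roughly half the TGFβ activity. You risk processing two litres for too few vesicles, from cultures whose viability gives no warning.

Take the second route. Ultrafiltered serum can support these cells poorly at 5%, and you cannot rely on 10% to make up the difference. Precipitating with polyethylene glycol (PEG) removes nearly the same proportion of particles, with about four times the protein left over and growth preserved at 5%. This rests on a single laboratory's experience, so pilot it in small flasks.

Stir 25 mL of sterile 50% w/v PEG 6000 into 100 mL of serum. Following overnight incubation at 4°C, centrifuge for 30 minutes at 1,500 × g and sterile-filter the supernatant. Plan PEG-only and processed cell-free controls for the scratches. Scale up once five-day cell counts in 5% treated serum are comparable to those in 4% untreated serum, which corrects for the added volume.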